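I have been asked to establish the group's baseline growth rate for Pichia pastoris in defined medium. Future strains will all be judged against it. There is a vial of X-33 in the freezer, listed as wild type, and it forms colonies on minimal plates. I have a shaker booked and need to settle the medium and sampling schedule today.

Those colonies tell me that X-33 can grow without amino acids, but they say little about speed. It comes from the histidine auxotroph GS115, and its His4 is still faulty, with glycine replacing cysteine 557. In plain minimal medium I could end up timing histidine synthesis, and our baseline would be too low.

So which baseline do we want? If it is wild type, I should order Y-11430 (CBS7435), the unmutagenized ancestor. X-33 retains over 70 other GS115 mutations whatever I feed it.

For X-33's own maximum, histidine goes into both the overnight culture and the measurement flasks. With 5 g/L glucose I expect about 2.5 g/L dry cells. At 10–15 mg per gram, 40 mg/L should just cover them.

I don't know how large the penalty will be here, so I'll set up replicates at 0, 40 and 80 mg/L. Hourly readings will give µ as the exponential slope of ln(OD) against time. If 80 beats 40, I'll double again until µ levels off, then file that value with its strain and dose.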